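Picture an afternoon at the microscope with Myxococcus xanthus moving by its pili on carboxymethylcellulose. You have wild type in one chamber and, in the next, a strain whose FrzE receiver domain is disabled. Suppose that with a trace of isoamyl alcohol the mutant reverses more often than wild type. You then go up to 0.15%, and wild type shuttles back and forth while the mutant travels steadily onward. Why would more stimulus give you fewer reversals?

Judging from 0.15% alone, you would call an inhibitor a required activator. Losing this brake raises reversals under weak drive and shuts them down under strong drive. A hyperactive receptor also suppresses the mutant's reversals, so alcohol toxicity cannot explain everything. Beyond that, the reason is unsettled. Too much signal may disable the switch, or the domain may be needed to reset it. So compare mutant, wild type and a pathway null at zero, intermediate and saturating doses, checking that cells still move. If the mutant starts high and collapses, report that whole curve and reject the activator label.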